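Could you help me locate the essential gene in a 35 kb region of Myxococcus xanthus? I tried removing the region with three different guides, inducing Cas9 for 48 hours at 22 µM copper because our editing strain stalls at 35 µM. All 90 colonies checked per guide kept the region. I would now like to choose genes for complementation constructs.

Hold off on complementation, because too little Cas9 could also explain those colonies. You chose a dose that permits continuous growth, but cells can survive several times the arresting dose for one generation and recover afterward.

Grow each strain uninduced, wash, add 175 µM copper for four hours, and plate without copper. Screen around 300 colonies each to catch deletions occurring at 1%. Rescue is not well established, so run a known dispensable region alongside. One confirmed deletion, with no copy remaining elsewhere, rules out essentiality on that medium. Further failures would still not prove it.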